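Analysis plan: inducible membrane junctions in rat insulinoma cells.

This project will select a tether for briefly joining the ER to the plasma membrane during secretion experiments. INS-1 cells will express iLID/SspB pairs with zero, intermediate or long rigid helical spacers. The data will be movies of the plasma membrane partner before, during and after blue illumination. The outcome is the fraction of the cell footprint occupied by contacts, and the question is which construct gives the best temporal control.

We expect increasing spacer length to accelerate formation, enlarge contacts, slow dissolution and raise the final level, contrary to effective-concentration arguments. Selecting on onset speed would therefore favor the least reversible tether.

With expression and illumination matched, each cell's recovery will be fitted to A(t) = P + (A_peak − P)exp(−k_off·t), estimating the plateau P freely. We will prefer the lowest half-time, ln2/k_off, and residual, (P − A₀)/(A_peak − A₀), where A₀ is baseline. Because support for this ordering is limited to a few rigid lengths, we will verify it here, prolonging recordings to test plateau stability.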